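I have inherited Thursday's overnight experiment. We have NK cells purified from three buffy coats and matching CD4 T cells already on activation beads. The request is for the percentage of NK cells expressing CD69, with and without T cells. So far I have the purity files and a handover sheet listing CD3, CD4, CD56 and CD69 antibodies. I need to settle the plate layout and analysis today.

What will tell me on Friday that a cell is an NK cell? CD3 negativity won't, because NK cells pick up CD3 while touching activated T cells. They can become CD4-dim too. A double-negative gate would probably remove my best responders, and CD56 alone would admit some T cells.

Identity therefore has to be fixed before mixing. If the purity files look good, I'll give the NK cells 5 µM CFSE for 10–15 minutes at room temperature, quench, wash, and divide each batch between solo and mixed wells. I also need unlabelled NK and T-only controls, and no FITC antibodies.

After harvesting with EDTA and pipetting, I'll count all live CFSE-positive singlets, confirming CD56 and checking the CD3-positive ones for conjugates by pulse width.

I can't assume the size of the overnight loss. For each donor I'll record f, the fraction a double-negative gate would drop, and calculate its error as f × [P(retained) − P(excluded)], with P the percentage expressing CD69. That will test the expected bias directly.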